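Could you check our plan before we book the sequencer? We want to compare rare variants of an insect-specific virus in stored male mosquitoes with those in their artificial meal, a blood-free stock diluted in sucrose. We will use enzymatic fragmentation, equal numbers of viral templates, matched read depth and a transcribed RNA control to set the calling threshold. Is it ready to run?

Most people would ask whether deeper sampling of the meal will reveal more variants, but you have matched both templates and depth.

I looked harder at your counting of rare mismatches in two different materials. When one has an extra source of error, many ordinary observations get promoted to novelties. In brain imaging, for instance, synaptic spots that simply drift between daily pictures are scored as newly formed. In feeding experiments, some bloodmeal batches acquire excess G>U calls, probably through oxidation in blood, making the input look too diverse and the bottleneck too tight. An RNA control that never touches blood would miss this.

That concern requires a sample that has been in blood, and neither your stock nor your sugar meal has. Go ahead with the meal as your baseline, and set the threshold from your control as planned.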